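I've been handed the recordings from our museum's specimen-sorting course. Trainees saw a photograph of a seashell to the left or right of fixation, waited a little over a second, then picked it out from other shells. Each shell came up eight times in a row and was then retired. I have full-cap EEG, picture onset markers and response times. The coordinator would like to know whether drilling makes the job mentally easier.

My instinct is to pull the late positive component from Pz. But these are photographs of objects, so the late activity could be a frontocentral negative slow wave. If drilling reduces it, voltage will go up, and I could wrongly tell the coordinator that practice is taxing. At Pz I might see nothing.

So I need to look before labelling. I'll use averaged mastoids and a 200 ms baseline, lump all eight presentations together, and draw Fz, Cz, Pz and a 475–700 ms map. If I find a prolonged negativity over the front and centre, I'll take signed Cz means, avoiding positive peaks and rectified area. A positive later-minus-first value will then mean the wave got smaller.

The shells also become familiar, so I want separate numbers for the N2 at 200–250 ms and N400 at 350–450 ms.

Can I then say "easier"? Not from this alone, since the evidence behind the interpretation is thin. I'll see whether responses quicken and contralateral delay activity drops at 300–1000 ms before claiming a lighter memory burden.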